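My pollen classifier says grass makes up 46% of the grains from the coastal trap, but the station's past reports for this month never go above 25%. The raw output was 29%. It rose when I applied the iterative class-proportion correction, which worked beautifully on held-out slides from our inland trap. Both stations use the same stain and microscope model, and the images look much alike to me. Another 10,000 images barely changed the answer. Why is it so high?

Most likely the correction is mistaking other coastal material for grass. It assumes that every class looks the same at both sites and that no new ones appear. Unfamiliar grains must be assigned somewhere, and if they lean towards grass, each iteration raises the grass prior and pulls in more. Inland slides can't reveal this, and extra images only make a biased estimate more precise.

I'd look first for taxa that are rare or absent in your training set, such as sedges, rushes, plantains and saltmarsh chenopods, along with spores and debris. The fix is to add labelled coastal examples and an "other" class. Next comes a subtle preparation or imaging difference, since mountant, grain swelling, illumination and focus can vary with the same stain and microscope. That calls for matched settings or fine-tuning on coastal images. Poorly calibrated probabilities can add to either problem, so apply temperature scaling with class biases on held-out data if you haven't already. Also confirm that the station's percentage uses the same denominator as yours.

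The quickest test is to have an analyst blindly identify about 100 grains that changed to grass after correction, plus 50 called grass both times. If the errors cluster in one or two taxa, you have your culprit. If familiar taxa are being misread across the board, photograph an inland slide on the coastal microscope. Changed predictions implicate the imaging, while stable ones point towards preparation.

For a number you can report, count 400 to 500 randomly chosen coastal grains by hand, spread across days and slides. That gives grass to within roughly four or five points, and would also reveal a real high, perhaps from local reeds or dune grasses. Use the average gap between manual and classifier results on those grains to adjust the full dataset, and keep them out of any retraining.

Until then, leave out the 46% and treat the 29% as provisional, since the same errors could be inflating it too.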